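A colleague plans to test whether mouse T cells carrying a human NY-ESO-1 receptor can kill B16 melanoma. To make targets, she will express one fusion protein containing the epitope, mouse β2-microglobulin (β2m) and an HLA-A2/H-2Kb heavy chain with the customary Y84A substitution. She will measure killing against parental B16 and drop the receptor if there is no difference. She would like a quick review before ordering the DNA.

The order should change, because this plan could discard a good receptor. On B16, NY-ESO-1 hybrid trimers made with mouse β2m and Y84A draw no response from T cells that readily kill peptide-pulsed targets. The version with a disulfide trap fails too.

She should join the human β2m leader, the epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored hybrid heavy chain, keeping Y84 and adding H74L (mature numbering). This design triggers specific killing and cytokine release. Which of its features matter isn't established, so she should adopt them all. She should then confirm surface expression with a human β2m stain and use a matched trimer with an irrelevant epitope as her negative control.

Her rule for dropping the receptor also needs revising. The same T cells should first be compared on trimer cells and on peptide-pulsed B16 expressing the untethered hybrid, both pretreated with IFN-γ. If only the pulsed cells are specifically killed, she should keep the receptor and troubleshoot the construct.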